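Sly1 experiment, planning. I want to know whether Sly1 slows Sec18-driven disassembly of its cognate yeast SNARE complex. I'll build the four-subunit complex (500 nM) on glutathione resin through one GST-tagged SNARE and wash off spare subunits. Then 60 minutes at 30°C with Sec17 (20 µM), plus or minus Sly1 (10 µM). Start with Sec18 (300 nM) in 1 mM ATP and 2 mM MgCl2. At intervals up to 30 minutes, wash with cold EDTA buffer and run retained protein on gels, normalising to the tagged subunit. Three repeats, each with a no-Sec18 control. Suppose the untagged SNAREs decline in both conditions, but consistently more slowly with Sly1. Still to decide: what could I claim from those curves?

Let's start with what stays on the beads. The GST-tagged SNARE remains whether or not the complex is intact, while its partners wash away after disassembly. Their ratio to the tagged subunit therefore tracks surviving complex and corrects for bead loss. Cold EDTA stops Sec18 by removing magnesium, and the no-Sec18 control tells us how much complex simply falls apart.

Could Sly1 make the curve shallower by helping released SNAREs reassemble? SM proteins can assist assembly, so we should size that up. We washed away spare subunits, leaving at most roughly 500 nM of each released partner, and three of them must find the anchored one again without a membrane to concentrate them. That is likely to be slow compared with active Sec18. It would also matter least at early times, when little has been released, so an early separation of the curves argues against it.

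Could Sly1 just soak up Sec17? We have 20 µM Sec17 against 10 µM Sly1, so even tight one-to-one binding in solution would leave about 10 µM, still a large excess over the complex. Simple depletion is unlikely. Sly1 altering how Sec17 or Sec18 engages the complex would be a mechanism for the slowing we are asking about.

So, with stable no-Sec18 controls, we can claim that Sly1 slows Sec18-driven disassembly of its cognate SNARE complex in this purified system, at these concentrations. We can put a size on the effect by comparing initial rates or half-times, each relative to its own starting signal. Because the untagged SNAREs still decline, we should describe it as partial, kinetic protection. The curves alone do not tell us whether Sly1 acts by shielding the complex or by affecting Sec18 itself, or how large the effect is on membranes in cells.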